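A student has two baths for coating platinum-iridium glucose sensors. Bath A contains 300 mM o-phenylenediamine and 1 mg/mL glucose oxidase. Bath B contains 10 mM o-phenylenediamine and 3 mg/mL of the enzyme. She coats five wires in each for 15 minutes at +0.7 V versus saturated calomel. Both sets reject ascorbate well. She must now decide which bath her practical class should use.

The usual choice would be B, with ninety times more enzyme per monomer, but that ratio does not predict how much active enzyme a film holds.

**Question 1. Which bath is likely to give the stronger glucose signal?**

Bath A is, possibly by tens of times. Active loading can depend strongly on monomer concentration, and at 300 mM there is little to gain from exceeding 1 mg/mL enzyme.

**Question 2. Why does good ascorbate rejection leave the choice open?**

The polymer seals itself even when it contains hardly any working enzyme. If the glucose signal shrinks twentyfold while ascorbate leakage stays constant, relative interference grows twentyfold.

**Question 3. How should she settle it?**

Other laboratories have had mixed results, so she should test all ten wires. She should raise glucose toward saturation, fit current density to J = Jmax/(1 + KM/[glucose]), and compare sensitivities as Jmax/KM. Low Jmax suggests poor active loading. The class should use the bath giving the lower ascorbate-to-glucose current ratio at 1 mM each.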